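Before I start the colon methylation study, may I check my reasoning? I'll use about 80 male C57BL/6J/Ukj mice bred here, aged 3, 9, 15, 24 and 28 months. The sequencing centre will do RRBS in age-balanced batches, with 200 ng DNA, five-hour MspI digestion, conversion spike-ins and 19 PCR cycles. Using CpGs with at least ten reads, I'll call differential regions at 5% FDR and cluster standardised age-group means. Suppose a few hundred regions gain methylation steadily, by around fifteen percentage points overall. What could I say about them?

Following the DNA from mouse to number, the first selection is the tissue itself, which pools several cell types. A changing mixture could contribute, but a fifteen-point gain would require at least fifteen percent of the nuclei to be replaced by another type, progressively across adulthood. That is a substantial change, while gradual methylation gain is well established in ageing intestine. Check whether your regions are mainly lineage markers before assigning them to particular cells.

Next, MspI cuts regardless of methylation at its central CpG, and the library leaves most CpG-poor DNA behind at every age. Incomplete conversion would read as methylation, but your spike-ins would expose a failure anywhere near this size. Nineteen PCR cycles can introduce duplicates and favour some molecules, so ten reads need not mean ten original copies. However, for this or any sequencing-centre quirk to create your trend, it would have to track five ages within balanced batches, which is very unlikely. Your facility could influence the rate of ageing, but that limits generalisation without making the trend an artefact.

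Finally, standardising discards amplitude, so small and large changes can cluster together. Your fifteen points is a substantial effect on the original scale, and you should plot it that way too.

You could say that these regions progressively gain methylation with age in the colon of male C57BL/6J/Ukj mice, by about fifteen percentage points between 3 and 28 months. Your design supports that reading, while effects on gene expression or function would need separate evidence.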